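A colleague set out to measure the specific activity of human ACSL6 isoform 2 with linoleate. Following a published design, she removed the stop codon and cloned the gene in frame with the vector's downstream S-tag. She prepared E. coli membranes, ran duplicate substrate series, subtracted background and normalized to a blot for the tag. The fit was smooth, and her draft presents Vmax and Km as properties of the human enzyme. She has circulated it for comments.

The main revision concerns the missing stop codon. With a short tag on its C-terminus, ACSL6 can retain only about a tenth of the activity per enzyme that it has with an N-terminal tag. The likely reason is that the added residues impede the domain closure that completes the active site. A weakened enzyme still saturates smoothly, and the published design could have the same defect. For now, her parameters describe only the fusion protein.

I recommend repeating the measurement as follows.

1. Rebuild the insert with a start codon, six histidines and a short linker ahead of the complete protein. Put the stop codon back directly after the last native residue. This is the change that matters most.
2. Leave the predicted membrane anchor in place, because trimming the N-terminus can itself shift the kinetics.
3. Grow four separate cultures carrying the new construct, the old construct, untagged ACSL6 and empty vector. Co-expression could let the old protein inhibit its partner.
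4. Replace the tag blot with one antibody against ACSL6 for all samples. Include the dimer near 140 kDa with the monomer near 70 kDa.
5. Use roughly 0.1 mM Triton X-100, below its critical micellar concentration of about 0.3 mM. Optimize ATP between 1 and 20 mM, as large excesses inhibit.
6. Stop reactions before 20% of the linoleate is used. Compute (sample rate − empty-vector rate) / ACSL6 amount, then fit both parameters for every construct.
7. Present the His-tagged values as native only if they match the untagged ones. Otherwise, publish the untagged values.

She should not just multiply her Vmax by ten. That rough figure has a narrow basis, may reflect Km or tag identity as well, and is not found consistently by other groups. Her own comparison will show whether it holds with linoleate.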